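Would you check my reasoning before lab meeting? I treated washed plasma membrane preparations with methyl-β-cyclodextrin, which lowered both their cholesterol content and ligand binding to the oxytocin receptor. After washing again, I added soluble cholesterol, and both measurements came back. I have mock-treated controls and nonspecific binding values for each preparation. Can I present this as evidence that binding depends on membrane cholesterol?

A quick verdict can mistake cancelled inhibition for cholesterol replacement when living cells receive 25-hydroxycholesterol, because added cholesterol may reactivate their SREBP-2 target genes. Your isolated membranes have no transcription to reactivate, and you removed cholesterol physically, so your reading holds without a gene expression check.

Subtract nonspecific from total binding, normalise to membrane protein and divide by each preparation's mock-treated value. Compare depleted and replenished samples within preparations, and plot binding against measured cholesterol. Present the result as a reversible dependence on membrane cholesterol.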